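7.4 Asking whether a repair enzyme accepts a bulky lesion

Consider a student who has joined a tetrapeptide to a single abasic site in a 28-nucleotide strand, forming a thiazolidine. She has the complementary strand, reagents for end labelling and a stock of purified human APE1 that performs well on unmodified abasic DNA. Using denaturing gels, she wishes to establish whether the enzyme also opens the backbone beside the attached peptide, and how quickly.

The answer depends chiefly on magnesium. The conventional buffer, with 10 mM MgCl2 at pH 7.5, supports rapid cleavage of ordinary abasic sites but leaves a peptide-thiazolidine almost untouched by micromolar APE1. With 0.1 mM MgCl2 at pH 6.8, roughly 20 nM enzyme is saturating and the half-life is around a quarter of an hour. Raising the pH merely weakens this activity, whereas restoring the magnesium essentially removes it.

The student should therefore run both buffers, remembering that stray EDTA can sequester so little metal. She anneals just before use, because the adduct reverts faster in duplexes, and titrates the enzyme in 40-minute time courses at 30°C. Once the rate levels off, she lengthens the incubation. Plotting ln(adduct fraction remaining) against time gives a slope of −k and a half-life of 0.693/k. Loss must exceed that in enzyme-free and EDTA controls.

A 5′ label cannot distinguish direct incision from cleavage of reverted DNA, so she repeats the experiment with a 3′ label, seeking a downstream fragment slowed by its peptide. Such a result does not establish incision of whole-protein crosslinks or repair in cells.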